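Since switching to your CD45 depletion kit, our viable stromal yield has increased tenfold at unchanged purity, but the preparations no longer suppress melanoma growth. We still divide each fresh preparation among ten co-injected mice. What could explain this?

You're probably overdosing the stroma. Ten times the yield split among the same ten mice gives ten times the stromal cells per tumor cell. Fresh marrow stroma can suppress at about one cell per ten tumor cells yet do little at equal numbers or above. This varies between labs, so check it in your model.

1. Work out your old viable stromal dose per mouse and inject that number, roughly a tenth of what you now give, keeping tumor cells, volume and matrix unchanged.
2. To confirm, compare tumor alone with the old, threefold and tenfold doses from one preparation. If suppression returns at the old dose, dose by count from now on.
3. If it doesn't, the kit may recover a different mix of CD45-negative cells. Split one marrow between both methods, compare stromal, erythroid and endothelial markers, and inject matched doses, using the old method meanwhile.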